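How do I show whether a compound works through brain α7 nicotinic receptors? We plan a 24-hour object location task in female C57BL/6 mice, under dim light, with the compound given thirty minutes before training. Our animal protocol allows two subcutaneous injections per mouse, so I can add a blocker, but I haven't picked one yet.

Start from the fact that you're dosing one compartment to act on another. When little of a reagent makes the crossing, you get the same blank as if the target didn't matter. People studying fungal walls by magnetic resonance can soak them indefinitely in a signal-boosting chemical without benefit, probably because it can't get among the wall polymers until they are ground.

For you, the crossing is from blood to brain. A blocker that mostly stays behind will spare the memory benefit, and you'll cross off α7 by mistake.

So pick by brain occupancy. Methyllycaconitine, the default, may cover only about 16% of the receptors at 10 mg/kg, and failure to block with it settles nothing. Other labs do get blockade, so check under your own conditions. I'd try NS-6740 at 10 mg/kg, which can cover about 98%, ten minutes before a low, reliably effective dose of your compound. First confirm that it inhibits your compound's α7 currents in vitro, and measure forebrain radioligand binding in about four spare mice per dose on that schedule. Include a blocker-only group, and make sure it stops a known α7 agonist.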